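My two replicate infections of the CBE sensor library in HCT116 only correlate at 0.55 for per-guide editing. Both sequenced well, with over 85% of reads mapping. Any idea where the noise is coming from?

My best bet is that too few cells or genomes were sampled per guide, at infection, passaging or the first PCR. A bottlenecked sample can still sequence and map beautifully.

Start by recalculating the correlation at minimums of 100, 500 and 1,000 correctly paired reads per guide. If it climbs sharply, poorly represented guides are driving the noise. Then repeat the PCR twice from one replicate's genomic DNA. Disagreement at good depth implicates the prep, while agreement puts the problem in the cells.

These are the causes I'd consider, likeliest first:

- Cell coverage was low. Work out how many cells were actually transduced and how many survived the smallest split. You want 500 to 1,000 per guide throughout, and a bottleneck here means reinfecting.
- Too little DNA went into the PCR. At about 6.6 pg per cell, 1,000-fold coverage takes roughly 7 µg per 1,000 guides. Repeat from leftover DNA across several reactions with minimal cycles. Deeper sequencing only helps if reads were limiting.
- Editor activity differed. If one replicate is consistently lower, suspect silencing or different harvest times. Use the same early-passage editor cells, maintain selection and harvest on the same day after infection.
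- The harvest was late. With a constitutive CBE, editing can fall and replicates diverge from about three weeks after infection despite high coverage, possibly because cells with little editor activity take over. If you harvested that late, check any earlier pellets for higher editing and better agreement.
- Guides and sensors have recombined. Reads can map well despite carrying the wrong pairing, so require both to match before counting edits.

Look at the scatterplot too. If nearly all guides edit at just a few percent, the narrow range will depress the correlation even with decent measurements. Check the positive controls and recalculate for guides with a C at positions 4 to 8. If those are also weak, you need better editor expression or, if you harvested early, a longer editing period.

If you repeat it, use an MOI near 0.3 and 1,000-fold coverage, which should typically get you to around 0.9. With a constitutive editor, harvest on days 10, 14 and 17, and pool those reads within each replicate if editing and agreement are stable across them. Meanwhile, averaging well-covered guides can separate broadly active from inactive ones, but I wouldn't trust a fine ranking.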